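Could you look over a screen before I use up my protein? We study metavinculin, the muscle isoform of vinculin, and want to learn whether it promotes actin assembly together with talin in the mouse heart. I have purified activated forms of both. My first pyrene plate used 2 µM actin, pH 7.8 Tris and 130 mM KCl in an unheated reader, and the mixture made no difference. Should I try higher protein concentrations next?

The customary way to imitate a cell is to add KCl to a bench-temperature buffer, but that weakens electrostatic binding while omitting the warmth and lower pH that favor assembly. With ordinary vinculin, this can hide nucleation completely. Whether metavinculin behaves likewise needs testing, so change the conditions before the dose.

1. Make MOPS buffer that reads pH 7.0 at 37 °C, containing 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Preheat the plate and solutions, and confirm 37 °C in a well.
2. Try actin by itself, using less if the lag disappears.
3. Record actin with neither protein, either one and both. Express each maximum slope relative to actin alone on that plate.
4. Run a second plate at 20 °C, pH 7.8 and 25 mM KCl, where weak binding is easier to detect. Include activated ordinary vinculin with your talin as a reference.

If even the reference fails on both plates, question your reagents. If metavinculin stimulates assembly on the warm plate, step the KCl toward 150 mM and confirm nucleation by counting filaments under TIRF.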